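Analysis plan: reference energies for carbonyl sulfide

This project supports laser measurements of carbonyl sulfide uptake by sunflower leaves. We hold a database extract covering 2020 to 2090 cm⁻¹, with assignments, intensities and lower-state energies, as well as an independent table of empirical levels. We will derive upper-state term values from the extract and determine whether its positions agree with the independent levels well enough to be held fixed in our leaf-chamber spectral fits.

Label verification will precede all grouping. A wrong P/Q/R letter shifts upper J, making an accurate line appear displaced by at least one rotational spacing, roughly 0.4J cm⁻¹ here. Such errors can be common, but the evidence comes from one isotopologue of another molecule, so we will measure our own rate.

We will identify the parent list from reference codes and harmonise temperature and abundance conventions. Fully assigned lines will be paired on exact lower state, position within 0.005 cm⁻¹ and intensity within twofold. Branch, upper J and upper parity will play no part in pairing. Alternative tolerances will test uniqueness and stability.

If label disagreement is negligible, the supplied labels will stand. Otherwise, after checking our parser, we will assign the branch and parity whose allowed empirical level reproduces E″ + ν, archiving the originals.

The final comparison will use verified labels without a wavenumber window, and averages will exclude purely calculated positions. We will report reassignments, position differences and unpaired lines separately, with logarithmic residual plots for strong and weak lines before and after correction.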